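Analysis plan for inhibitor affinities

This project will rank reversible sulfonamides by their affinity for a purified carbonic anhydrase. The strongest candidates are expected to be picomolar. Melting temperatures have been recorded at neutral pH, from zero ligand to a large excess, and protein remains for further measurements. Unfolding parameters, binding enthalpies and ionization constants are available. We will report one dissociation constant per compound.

Curve shape will determine which points are fitted. We will first measure active protein and fill in doses between 0.5 and 2 equivalents.

1. Curves that continue upward after saturation will be fitted in full with a ligand-depletion model.

2. For curves that level off at one equivalent, that model will be constrained through the ligand-free and first saturated points, with thermodynamic parameters fixed. Later points will only be displayed. Such plateaus may reflect slow dissociation, and because inferred Kd scales with free ligand, including them can make binding appear an order of magnitude weaker.

3. Compounds treated this way will be retested at pH 5, where affinity is lower, with unfolding parameters for that buffer.

4. We will calculate Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], taking pKs as the sulfonamide's pKa and pKz as that of zinc-bound water. Estimates differing by more than about twofold will be labeled unconfirmed.

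Since the constrained fit has little validation, calorimetry at pH 10 will provide an independent check. Plateaus starting well above one equivalent will instead prompt solubility testing.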